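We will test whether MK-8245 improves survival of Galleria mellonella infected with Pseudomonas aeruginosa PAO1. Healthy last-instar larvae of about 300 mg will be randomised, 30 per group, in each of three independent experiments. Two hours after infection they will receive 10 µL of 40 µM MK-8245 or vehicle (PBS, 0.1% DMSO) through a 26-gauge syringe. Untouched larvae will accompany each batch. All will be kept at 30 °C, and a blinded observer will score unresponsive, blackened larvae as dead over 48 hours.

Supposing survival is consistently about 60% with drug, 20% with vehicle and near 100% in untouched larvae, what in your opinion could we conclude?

My first question is whether the injections themselves could be killing larvae, since the untouched group only shows that the batch was healthy. Each larva receives just 0.01 µL of DMSO, far below a harmful amount, and both infected groups get the same solvent, volume and needle wound. Those cannot plausibly explain a 40-point gap. Any lethality from the drug would shrink its apparent benefit.

I also wonder whether the dose is too small to be believable. It comes to 0.4 nmol per larva, or roughly 1 µM across the body and a few micromolar if confined to haemolymph. That is well below the concentration in the syringe, but it is a credible level for drug activity, so it gives me no reason to discount a repeated, randomised and blinded result.

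I would conclude that MK-8245, given two hours after infection, improves 48-hour survival of PAO1-infected larvae under these conditions, from about 20% to 60%. Survival alone does not tell me whether it reduces virulence, limits bacterial growth or acts on the host, which has its own desaturases. Bacterial burdens would be my next measurement, but the protective effect stands.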